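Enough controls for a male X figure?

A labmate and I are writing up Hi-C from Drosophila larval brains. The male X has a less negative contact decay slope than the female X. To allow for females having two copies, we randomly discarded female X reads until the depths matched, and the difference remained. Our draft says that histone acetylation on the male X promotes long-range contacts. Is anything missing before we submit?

Best answer: You need a control for somatic pairing. Your thinned reads still come from paired chromosomes. A partnerless fibre appears to be more flexible, and in simulations it decays more slowly with no chromatin change at all. Phasing the female reads won't help, because it also preserves the paired conformation.

Model two self-avoiding, semiflexible X chains with state-labelled 10 kb beads (105 nm, 1.5 kT rigidity, −0.1 kT same-state energy, 0.009 bp/nm³). Run them starting together, tethering about 100% of active, 75% of Polycomb and 50% of other beads. Then run them afresh, apart and untethered, with everything else identical. From a few hundred trajectories each, count contacts within 160 nm and fit log-log slopes over your experimental range, such as 50–375 kb.

Compare that shift with yours, separately for each state. Flattening that extends to inactive regions fits unpairing, while an excess in active regions would support a role for activity. The pairing estimate depends on a single model, so vary its parameters, and soften the acetylation claim meanwhile.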